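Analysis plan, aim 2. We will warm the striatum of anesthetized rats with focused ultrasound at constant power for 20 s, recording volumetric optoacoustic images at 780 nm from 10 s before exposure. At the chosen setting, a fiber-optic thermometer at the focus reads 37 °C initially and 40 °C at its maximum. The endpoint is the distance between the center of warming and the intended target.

We will compute (S − B)/B per voxel, with S the signal at switch-off and B the baseline median, and measure from its smoothed maximum to the target. That maximum can mislead during ablation, when coagulation probably shades the core and turns its signal downward mid-exposure. Our focus reaches only 40 °C, too cool to coagulate, so the greatest gain should mark the greatest warming. Laboratories report mixed results on the downturn, which may not occur everywhere. The analyst should therefore check this system's behavior by confirming that focal traces follow the thermometer until switch-off.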